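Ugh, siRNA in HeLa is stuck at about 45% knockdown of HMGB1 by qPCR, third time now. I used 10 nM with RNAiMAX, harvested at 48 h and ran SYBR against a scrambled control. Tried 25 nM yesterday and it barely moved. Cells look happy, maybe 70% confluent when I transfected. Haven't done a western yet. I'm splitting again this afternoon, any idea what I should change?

My best bet is the siRNA sequence, since raising the dose barely helped. Try two or three independent HMGB1 siRNAs at 10 nM.

Delivery is next, as 70% is a bit dense. This afternoon, reverse transfect about 30,000 cells per 24-well with 1 µL RNAiMAX, aiming for 30 to 50% confluence tomorrow. Include a validated positive control siRNA. If that exceeds 80% knockdown while HMGB1 stays put, replace your siRNA. If both are poor, try fresh RNAiMAX and make the complexes in serum-free Opti-MEM.

Your qPCR could also be hiding knockdown, because HMGB1 has many processed pseudogenes that amplify from genomic DNA. Run a no-RT control on your existing RNA, and DNase-treat if it comes within five cycles of your samples. Neither step addresses any transcribed copies, so if new siRNAs also plateau, use primers whose 3' ends mismatch the pseudogenes.

Seed spare wells for a 72 h western, too.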